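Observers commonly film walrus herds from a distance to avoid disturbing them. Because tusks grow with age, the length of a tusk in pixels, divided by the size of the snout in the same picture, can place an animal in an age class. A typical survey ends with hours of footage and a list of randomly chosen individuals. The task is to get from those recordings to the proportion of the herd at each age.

Measure each animal in the most perpendicular tusk view that a search of many frames provides. The reason follows from projection: apparent length = true length × cos θ, where θ is tilt out of the image plane. Since cosine never exceeds one, tusk shortening cannot average away. An easily missed 25 degrees removes about 9%, enough to cross into a younger class. Comparing frames brings θ closer to zero. Without extra frames, use 0–2, 3–5 and 6+ years, which leaves fewer boundaries to cross, and declare the probable underestimate of age.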